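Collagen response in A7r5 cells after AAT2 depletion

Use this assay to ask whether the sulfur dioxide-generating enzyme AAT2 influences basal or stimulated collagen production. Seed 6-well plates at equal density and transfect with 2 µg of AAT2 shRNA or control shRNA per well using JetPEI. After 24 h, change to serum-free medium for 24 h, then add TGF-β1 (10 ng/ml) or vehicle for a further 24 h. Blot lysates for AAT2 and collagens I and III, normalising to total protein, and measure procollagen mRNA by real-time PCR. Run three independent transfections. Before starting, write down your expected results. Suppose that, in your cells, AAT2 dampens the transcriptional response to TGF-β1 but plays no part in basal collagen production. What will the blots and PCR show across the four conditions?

I'll start with what else the treatments do. JetPEI and plasmid DNA can stress cells, but both shRNA groups receive them. The trace acid and carrier protein typically used with TGF-β1 are matched by vehicle. Serum withdrawal lowers background stimulation, and 48 hours is normally tolerable for A7r5 cells.

The medium probably lacks ascorbate, which impairs collagen hydroxylation and secretion. Could that hide the response? I am blotting lysates, where retained procollagen remains detectable, and transcription can still respond, so it should affect magnitude more than direction.

Partial transfection could also dilute the effect, but harvest at 72 hours allows reasonable depletion, which the AAT2 blot will check. Total-protein normalisation handles modest differences in cell yield.

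I therefore expect AAT2 to be reduced in both knockdown conditions. With vehicle, collagens I and III and their procollagen mRNAs should be similar in control and knockdown cells. TGF-β1 should raise them in control cells and raise them further in knockdown cells, probably most clearly by PCR. The order is knockdown plus TGF-β1 highest, control plus TGF-β1 next, and the two vehicle groups lowest and about equal.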